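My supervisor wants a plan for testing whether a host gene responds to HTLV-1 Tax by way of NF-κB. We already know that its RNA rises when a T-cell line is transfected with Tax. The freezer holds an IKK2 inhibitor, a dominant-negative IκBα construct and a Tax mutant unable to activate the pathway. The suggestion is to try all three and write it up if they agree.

Would they also agree if the gene used some other pathway? They could. NF-κB activity helps Tax persist in T cells, so all three can leave less protein to do the inducing. That can happen from an NF-κB-independent promoter, with mRNA intact and a CREB reporter looking normal.

My plan therefore has to compare cultures containing equal Tax protein. I'll take lysate whenever I take RNA and quantify Tax on unsaturated blots. Published experience is inconsistent, so this also tells me whether our line has the problem at all.

Alongside, I'll give uninhibited cells progressively less wild-type plasmid at fixed total DNA. Plotting the gene's fold change against Tax signal gives an expected value, E, for any blocked sample with observed fold change O. I'll calculate (O − 1)/(E − 1), provided E is clearly above baseline. A small fraction argues for NF-κB acting beyond its support of Tax, whereas a fraction around one leaves depletion as a sufficient explanation.

Dividing by band intensity would be quicker, but it assumes a proportional response, and this gene might have a threshold or a plateau.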